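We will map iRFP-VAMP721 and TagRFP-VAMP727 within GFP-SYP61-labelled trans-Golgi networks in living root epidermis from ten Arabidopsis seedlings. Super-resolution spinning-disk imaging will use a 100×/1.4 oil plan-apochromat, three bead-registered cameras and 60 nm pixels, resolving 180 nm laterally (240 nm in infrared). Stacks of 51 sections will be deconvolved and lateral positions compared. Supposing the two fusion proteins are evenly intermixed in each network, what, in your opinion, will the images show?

Each channel records the distribution of a fluorophore blurred by the microscope's point spread function. A plant trans-Golgi network is roughly half a micrometre to a micrometre across, so it will span about 8–17 pixels and a few resolution elements. The 60 nm pixels sample both stated resolutions adequately, and zones a few hundred nanometres apart would be distinguishable. Two intermixed proteins present the same underlying shape to the optics, with the infrared version blurred slightly more.

Could colour-dependent displacement make that one shape look like two zones? It would need to shift one channel by a substantial fraction of the resolution, roughly 100 nm or more. A plan-apochromat with bead-registered cameras should leave lateral errors of only a few tens of nanometres, below one pixel, and the epidermis is close to the coverslip. Residual chromatic error is usually greater along the optical axis, but the comparison here is lateral. Separate cameras also allow the channels to be recorded together, so movement of a network affects them alike. The tags themselves are only a few nanometres across, and any effect on sorting is excluded by the supposition that the fusion proteins are intermixed. None of these is large enough to create separate domains.

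I therefore expect iRFP-VAMP721 and TagRFP-VAMP727 to overlap extensively within each GFP-SYP61-labelled network. Line profiles should rise and fall together, intensity correlations should be high, and the centres of the two signals should typically lie within about a pixel of each other. The iRFP signal will look somewhat broader and smoother because of its 240 nm resolution, and noise will produce small local mismatches after deconvolution. Across the ten seedlings, the images should show one shared distribution, with no reproducible division into VAMP721 and VAMP727 zones.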